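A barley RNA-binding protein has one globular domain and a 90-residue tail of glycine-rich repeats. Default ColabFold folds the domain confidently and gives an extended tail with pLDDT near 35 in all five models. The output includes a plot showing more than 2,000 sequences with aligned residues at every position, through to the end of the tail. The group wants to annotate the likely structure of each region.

Dismissing this coil as a search failure would misread the output. That failure arises through a particular chain of events. MMseqs2 misses compositionally biased matches, the repeat columns are left almost empty, and AlphaFold2, lacking information there, tends to draw coil. In that case, a Jackhmmer search can supply the missing sequences and may reveal a candidate fold.

The explanation requires low depth, where depth at a position equals the total number of sequences minus those with a gap there. Here that difference exceeds 2,000 throughout the tail. The search has covered the repeats, so little benefit is expected from replacing it.

The usual reading therefore applies. Keep the existing models, mark the domain boundary using the structure and the fall in pLDDT, and annotate a folded domain followed by a probably disordered tail. Give the search settings, depth and pLDDT for both regions. The tail's coordinates should not be read as a specific conformation. Disorder remains a prediction, which solution NMR could test if later work depends on it.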